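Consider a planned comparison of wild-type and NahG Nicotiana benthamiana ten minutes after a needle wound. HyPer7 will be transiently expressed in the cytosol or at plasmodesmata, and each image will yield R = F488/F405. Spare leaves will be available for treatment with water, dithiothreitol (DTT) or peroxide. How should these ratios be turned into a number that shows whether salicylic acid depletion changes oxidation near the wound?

Oxidation increases HyPer7 fluorescence excited at 488 nm and decreases that excited at 405 nm, so R rises with oxidation. Given a low reference L and a high reference H, the customary index is

I = 100 × (R − L)/(H − L) = 100 × [1 − (H − R)/(H − L)].

For any R below H, moving L up towards H shrinks the denominator and lowers I. If L exceeds R, the index becomes negative. Two tissues with identical R can therefore score differently through L alone.

Taking L from DTT assumes that DTT lowers R, which is why it must fall clearly below a water mock in every genotype and compartment being calibrated. Wild type meets that condition. NahG does not: 10 mM DTT raises R within three minutes in both cytosol and plasmodesmata, despite near-normal resting values. NahG oxidation would thus be understated.

The error enters through L, so choose a quantity without it. For each compartment, keep imaging settings fixed, calculate R divided by the mean wild-type mock R, and compare the wounded genotypes on that value.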